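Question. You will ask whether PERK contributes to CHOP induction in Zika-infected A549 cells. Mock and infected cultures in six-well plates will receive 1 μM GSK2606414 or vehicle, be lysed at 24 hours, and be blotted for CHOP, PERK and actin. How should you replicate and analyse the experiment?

Model answer. Inferring a protein's role from one inhibitor is risky if the compound also changes a related pathway, whose contribution is then miscounted. In this system, that concern arises at 48 and 72 hours, when the drug partly lowers IRE1α phosphorylation and both sensors need monitoring.

But the second pathway has to be affected by the time of measurement. These cultures end at 24 hours, when this dose blocks PERK and spares IRE1α phosphorylation, and CHOP is near its peak. The ordinary design therefore serves.

Run at least three independent experiments, each containing all four conditions. Confirm that PERK's slower band is lost, normalise CHOP to actin, and compare infected cultures with and without drug by a paired test on the log values.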